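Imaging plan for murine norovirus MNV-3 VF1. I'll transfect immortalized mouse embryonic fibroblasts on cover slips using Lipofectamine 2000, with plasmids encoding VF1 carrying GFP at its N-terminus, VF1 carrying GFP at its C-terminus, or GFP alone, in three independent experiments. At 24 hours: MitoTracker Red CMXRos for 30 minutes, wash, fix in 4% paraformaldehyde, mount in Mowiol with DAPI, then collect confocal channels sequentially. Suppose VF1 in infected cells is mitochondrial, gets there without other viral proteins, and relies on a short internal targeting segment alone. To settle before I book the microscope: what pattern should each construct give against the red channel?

GFP tagging works best on proteins whose targeting information does not need a free end. Many mitochondrial proteins fail that condition: an N-terminal presequence can be disabled by GFP placed ahead of it, and a C-terminal tail anchor can be disrupted by GFP placed after it. Under the stated assumption, VF1 uses neither. Its internal segment is retained in both fusions, and it needs no viral partner that transfection would leave out.

GFP could still mask that segment through folding or steric obstruction, since it is about as large as VF1 itself. To change the result, it would have to prevent most of the protein from engaging the mitochondrial surface. That is possible for an individual fusion, but there is no particular reason to expect it with an internal signal, and it is less likely still in both orientations. Even if folded GFP slowed import, protein held at the outer membrane would look mitochondrial at confocal resolution.

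The red reference has its own requirement, because CMXRos accumulates according to membrane potential. Heavy expression of a mitochondrial protein could weaken that potential and dim the stain. Losing the reference would take substantial depolarization in most transfected cells, whereas such damage is more likely to be confined to the brightest ones. The dye is loaded into live cells and is retained after paraformaldehyde fixation, so moderately expressing cells should be readily interpretable.

Both GFP-VF1 and VF1-GFP should therefore give green threads and puncta that follow the red mitochondrial network, appearing yellow in the merge, perhaps with some cytosolic background at high expression. GFP alone should fill the cytoplasm and the DAPI-stained nucleus diffusely, with no enrichment on the red structures. The plan is suitable for showing mitochondrial targeting, although it will not resolve which mitochondrial compartment VF1 occupies.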